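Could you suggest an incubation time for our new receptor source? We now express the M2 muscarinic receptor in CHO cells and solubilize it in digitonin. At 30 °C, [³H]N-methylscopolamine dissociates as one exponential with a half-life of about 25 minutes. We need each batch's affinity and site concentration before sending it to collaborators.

The customary five half-lives gives about 2 hours, but that rule misses slow shifts toward lower affinity and can overstate binding. Comparable Sf9 extracts peak at roughly 20 minutes, settle by 9 hours, and warrant about 15. Your CHO material needs its own check. Sample below, around, and above Kd, often in the first hour and then at 3, 6, 9, 15, and 21 hours. A fall that stops above zero favors redistribution, while persistent loss suggests inactivation. Choose a time within the final plateau at all three concentrations.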